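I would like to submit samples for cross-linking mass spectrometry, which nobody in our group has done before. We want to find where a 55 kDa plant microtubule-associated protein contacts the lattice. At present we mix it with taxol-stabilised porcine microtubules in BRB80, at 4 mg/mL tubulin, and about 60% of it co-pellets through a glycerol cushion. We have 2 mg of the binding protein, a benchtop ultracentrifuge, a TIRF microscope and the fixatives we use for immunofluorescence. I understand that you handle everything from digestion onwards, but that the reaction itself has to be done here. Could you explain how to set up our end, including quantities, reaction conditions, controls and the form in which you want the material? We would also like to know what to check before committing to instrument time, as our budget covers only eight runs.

I would use EDC, which links lysines to tubulin's acidic surface and works in BRB80. BS3 gives complementary, longer links between lysines and preserves the lattice's overall shape.

- Exchange your protein into BRB80, since Tris and glycine interfere, and pre-spin it.
- Mix 5 µM protein with 1 mg/mL microtubules (10 µM dimer) and 20 µM taxol for 15 minutes at 25°C. Each 200 µL reaction uses 55 µg of your protein. Recheck co-pelleting at this dilution.
- On small aliquots, try 2, 5 and 10 mM fresh EDC with 5 mM sulfo-NHS for an hour, or 0.5, 1 and 2 mM BS3 for 30 minutes.
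- Quench for 15 minutes with 50 mM Tris, plus 20 mM mercaptoethanol for EDC.
- Pellet through your cushion with taxol (100,000 g, 15 minutes, 25°C), rinse, snap-freeze and send on dry ice with sequences and gel images.

Before submitting, run a gel alongside controls omitting cross-linker, microtubules or binding protein. Choose the lowest dose giving a clear adduct near 105 kDa with clean wells. Cross-linked tubulin dimer also runs there, so confirm by blotting for your protein. Check for bundling by TIRF, and reduce your protein if you see it. Skip the fixatives, whose products are hard to identify. Formaldehyde at 1% can also aggregate purified tubulin and disrupt the lattice within minutes, so you could map false contacts.

Spend two runs piloting both chemistries, three on replicates of the better one and one on unpelleted, cross-linked binding protein alone. Reserve two for peptide enrichment if links are sparse.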